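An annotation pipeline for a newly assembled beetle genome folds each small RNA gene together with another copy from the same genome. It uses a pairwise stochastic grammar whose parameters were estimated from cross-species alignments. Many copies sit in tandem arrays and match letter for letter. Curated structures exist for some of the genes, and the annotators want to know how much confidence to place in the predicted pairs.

Begin with how the training alignments arose. If stems change more slowly than loops as species diverge, the fitted grammar associates unchanged positions with pairing. Two unchanged positions then shift the odds toward pairing by roughly

R = P(pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)].

Compute R from the emission tables. When it exceeds one, exact tandem copies collect this bonus everywhere, loops included, although transitions also affect the outcome. Matching copies therefore need not behave like one sequence.

Next, let C, N and T count correct, predicted and reference pairs. Sensitivity is C/T and positive predictive value (PPV) is C/N, so their quotient is N/T. The bonus raises N without supplying information to raise C. Expect level sensitivity and a PPV lower by several points, perhaps ten.

This mechanism is inferred, so test it on the curated genes against a single-sequence grammar trained on the same structures. For annotation, replace exact copies with partners of about 55–80% identity, or fold those genes alone.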